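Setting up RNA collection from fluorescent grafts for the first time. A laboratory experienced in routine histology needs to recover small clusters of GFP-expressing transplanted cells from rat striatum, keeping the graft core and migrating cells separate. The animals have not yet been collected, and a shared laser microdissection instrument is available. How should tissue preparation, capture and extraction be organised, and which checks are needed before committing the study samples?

Try sucrose without fixative, because plain freezing weakens GFP and fixation harms RNA. This suits bright cells in mouse brain, but your grafts may differ, so pilot on spare rats:

- Perfuse with RNase-free PBS, then 20% sucrose. Immerse overnight in cold 30% sucrose and freeze in −40 °C isopentane.
- Cut 8 µm sections onto instrument-compatible slides, dehydrate through ethanol and xylene, and vacuum dry.
- Capture migrating cells first, then core and host-only tissue into separate caps, pooling a few hundred cells per category per rat.
- Column-extract with DNase for ultra-low-input poly(A) libraries.

Before committing, confirm that GFP remains visible when dry and matches adjacent immunostaining, yield suffices, leftover tissue's RIN ideally exceeds 8, and GFP transcript is enriched over host tissue. If cells are indistinct, try 1 to 2% formaldehyde perfusion, FFPE extraction and random priming (DV200 ideally above 50%). If RNA fails, dissect core and surroundings from fresh slices and sort each for GFP.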